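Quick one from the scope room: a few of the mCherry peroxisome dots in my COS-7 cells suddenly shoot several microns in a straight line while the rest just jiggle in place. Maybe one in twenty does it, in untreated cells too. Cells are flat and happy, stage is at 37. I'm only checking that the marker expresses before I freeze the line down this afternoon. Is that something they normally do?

Yes, that's normal. At any moment, roughly 5 to 15 percent of mammalian peroxisomes are making fast, directed runs along microtubules, driven by kinesin and dynein, while the rest jiggle in place. One in twenty travelling several microns is just what you'd expect in flat COS-7 cells at 37 °C.

Distinct dots against a dark cytoplasm also suggest that the marker is being imported well, so go ahead and freeze the line this afternoon. While you're at the scope, save an image with its exposure settings and note roughly what fraction of cells are red, so you can check that expression has held up after thawing.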